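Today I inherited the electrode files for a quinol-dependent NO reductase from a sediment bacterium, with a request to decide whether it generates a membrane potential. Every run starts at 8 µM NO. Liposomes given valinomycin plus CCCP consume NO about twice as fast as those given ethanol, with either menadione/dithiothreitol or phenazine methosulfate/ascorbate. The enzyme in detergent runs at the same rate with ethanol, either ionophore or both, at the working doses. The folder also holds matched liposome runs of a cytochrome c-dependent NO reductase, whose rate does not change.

Can I take the rate with both ionophores as the uncoupled rate? That goes wrong when one of them acts on the protein itself. Valinomycin can slow a quinol-dependent NO reductase and so hide the gain from collapsing the gradient. Such an effect would show up in detergent, where there is no gradient to collapse. Here the detergent rates are equal, so the rate with ionophore divided by the rate with solvent is 1, even for the mixture. I can analyse the files in the ordinary way, with no correction and no new liposomes.

First, I will pair each ethanol trace with an ionophore trace from the same batch, with the same donor and amount of enzyme.

Second, I will read both slopes at one NO concentration, say 6 µM, once mixing has settled. Inhibition by NO becomes a concern above roughly 20 µM, and these runs start well below that.

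Third, I will calculate the respiratory control ratio for each pair, which is the rate with valinomycin plus CCCP divided by the rate with ethanol. I will give the mean and spread separately for each donor.

Fourth, I will consider whether the donor chemistry could have built the gradient. The stimulation appears with two different donor systems, and the non-electrogenic cytochrome c-dependent enzyme shows none under matched conditions, so that is covered. I am not ranking preparations, so I do not need a co-reconstituted oxidase to compare their quality.

Finally, I will write it up. If the ratio holds near 2 across replicates, turnover builds a gradient that opposes further turnover, which supports an electrogenic reaction. I will make no claim about proton pumping or the route the protons take, since these rates establish neither.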